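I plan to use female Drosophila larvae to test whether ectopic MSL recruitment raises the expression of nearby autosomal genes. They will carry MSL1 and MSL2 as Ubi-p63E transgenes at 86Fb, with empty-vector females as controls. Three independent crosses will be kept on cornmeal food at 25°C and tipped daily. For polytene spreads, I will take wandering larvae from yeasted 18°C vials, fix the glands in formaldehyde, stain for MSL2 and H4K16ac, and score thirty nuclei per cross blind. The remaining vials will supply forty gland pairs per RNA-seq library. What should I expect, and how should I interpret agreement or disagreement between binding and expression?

Before interpreting anything, I need these females to reach wandering third instar. Females normally lack the MSL complex because Sex-lethal represses msl-2. If my transgene escapes that repression, the complex should assemble mainly on both X chromosomes and overexpress them, while extra MSL1 removes a limit on how much can form. Ubi-p63E acts early and almost everywhere, so I think severe delay or death is a substantial risk. Healthy brothers could keep the vials looking productive, and the few surviving females might be those with the weakest expression.

The shared landing site and empty vector handle insertion effects, and blind scoring across three crosses should identify reproducible bands. Temperature is a real confound, though, because binding at 18°C need not match binding in the 25°C animals I sequence.

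In survivors, I expect strong X staining and a smaller set of autosomal bands. Modest increases in expression beneath bands carrying both MSL2 and H4K16ac, relative to comparable unbound autosomal genes, would support local activation. Binding without acetylation would suggest an incomplete or inactive complex. Acetylation without an increase would be inconclusive, since a band spans many genes and could hide one responder. Changes far from any band would more likely reflect X overexpression or delayed development.

I will first run one small cross at 25°C, counting sexed, genotyped wandering females against their brothers and the empty-vector controls. If they appear near the expected frequency and on time, I will proceed, taking both spreads and RNA from the same 25°C vials. If they are scarce or badly delayed, I will move MSL2 under UAS control with a salivary gland driver, because pooling forty gland pairs from rare escapers could mostly tell me what allowed them to survive.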